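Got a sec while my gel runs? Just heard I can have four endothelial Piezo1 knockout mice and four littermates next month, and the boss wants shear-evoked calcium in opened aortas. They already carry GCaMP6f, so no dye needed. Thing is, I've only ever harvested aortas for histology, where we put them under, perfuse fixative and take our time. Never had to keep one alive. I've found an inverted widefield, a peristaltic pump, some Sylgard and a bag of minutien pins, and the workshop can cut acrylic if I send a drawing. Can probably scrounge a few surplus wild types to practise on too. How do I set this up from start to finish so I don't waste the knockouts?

Build a parallel-plate chamber and practise until three consecutive preparations respond to flow. Wild types without GCaMP need Cal-520 AM.

1. Draw a 3 × 30 mm channel with a coverslip floor and recessed Sylgard roof, leaving 0.25 mm beneath the tissue. Check your objective's working distance.
2. Cull with CO₂. Some pentobarbital formulations silence flow responses in rat carotids while sparing acetylcholine responses. Mice may differ, but if you need pentobarbital, first check your product against CO₂ in wild types.
3. Skip fixative, and promptly dissect in cold HEPES-buffered physiological saline without stretching.
4. Open lengthwise and pin flush, with the untouched endothelium facing the coverslip.
5. Add a pulse damper and bubble trap, then equilibrate for 30 minutes at 37 °C under trickle flow.
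6. Image at 20×, 5 Hz. After two minutes' baseline, apply 4 ml/min (about 15 dyn/cm²).
7. Finish with 10 µM acetylcholine for viability, then 10 µM Yoda1 to check the knockout.

Run one littermate pair daily, blinded, and analyse per mouse.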